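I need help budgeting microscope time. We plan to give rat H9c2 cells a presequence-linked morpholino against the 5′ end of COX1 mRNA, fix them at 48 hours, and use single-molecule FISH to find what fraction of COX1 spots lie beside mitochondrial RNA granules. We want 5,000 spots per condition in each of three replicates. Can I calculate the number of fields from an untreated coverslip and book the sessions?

That calculation assumes that the things you count will be equally plentiful after treatment. But taking a transcript out of service can change how much of it a cell keeps, even if the blocking agent has no cutting activity. A sample size based on controls may then fall well short.

Your spots are COX1 messages, and in cultured human cells this kind of morpholino can deplete them swiftly and substantially. If rat cells respond similarly, you will run out of booked time with too few treated spots, and those will represent only the surviving RNA. I can only suspect this in rat cells. Impaired translation is the proposed explanation, and labs disagree about whether ribosome inhibitors lower the human transcript at all.

Run a pilot before booking. Collect RNA at about 3, 8, 24 and 48 hours, and measure COX1 against a nuclear reference and several untargeted mitochondrial transcripts. Establish the block separately by labeling new proteins under emetine, since steady RNA wouldn't mean failure. Choose the earliest time with a clear block, and calculate your fields from a treated coverslip fixed at that time.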